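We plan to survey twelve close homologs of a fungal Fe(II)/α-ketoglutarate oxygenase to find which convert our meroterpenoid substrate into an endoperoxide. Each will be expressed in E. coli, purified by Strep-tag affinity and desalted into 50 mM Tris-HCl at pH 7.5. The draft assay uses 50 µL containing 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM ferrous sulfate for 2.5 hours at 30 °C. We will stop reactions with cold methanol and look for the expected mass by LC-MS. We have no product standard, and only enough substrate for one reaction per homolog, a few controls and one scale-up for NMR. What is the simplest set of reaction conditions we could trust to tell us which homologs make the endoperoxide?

What could make the expected mass mislead me? An endoperoxide can rearrange to isomers of identical mass, and I have no standard to distinguish them. It could also be made and then destroyed, hiding an active homolog.

Does anything in the tube attack peroxides? Ferrous iron cleaves O–O bonds. With 100 µM iron and 10 µM enzyme, at least 100 − 10 = 90 µM lies outside the active sites, and ascorbate can keep returning it to the ferrous state for 2.5 hours. I don't know that this endoperoxide is sensitive, but a no-enzyme control would never reveal it, because it contains no product.

Can I omit iron or ascorbate? Purified homologs may be poorly loaded with metal, and ascorbate rescues oxidized enzyme and may support turnover. Omitting either risks false negatives, so I would reduce both.

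Would oxygen run short? A 50 µL reaction with ample headspace should replenish it well enough for detection. Are Tris or the tag concerns? Tris binds iron only weakly, and Strep purification avoids nickel carryover. Does methanol end the danger? It stops the enzyme, but not necessarily the iron chemistry.

Will a shorter incubation miss slow homologs? Possibly, but each enzyme molecule needs only one turnover to give 10 µM product, which LC-MS should see.

I would therefore use 10 µM enzyme, 10 µM fresh ferrous sulfate, 1 mM ascorbate and the planned substrate, α-ketoglutarate and buffer for 30 minutes at 30 °C, alongside a no-enzyme control. I would quench with cold methanol, spin and inject promptly. My one added precaution would be to expose some of the best hit's protein-free product to the original iron and ascorbate concentrations, since a peak that disappears or shifts is consistent with a peroxide.

I am fairly confident this will reveal the productive homologs, though negatives remain provisional. The NMR scale-up, run under the same conditions, should establish the structure and provide the standard for matching other hits by retention time and fragmentation.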